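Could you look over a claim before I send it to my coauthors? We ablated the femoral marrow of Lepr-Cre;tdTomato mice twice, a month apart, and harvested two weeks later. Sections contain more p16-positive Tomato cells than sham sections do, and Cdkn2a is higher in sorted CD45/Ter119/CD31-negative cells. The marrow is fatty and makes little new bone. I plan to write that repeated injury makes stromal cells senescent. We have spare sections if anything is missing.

Hold that claim, because adipocytes are the likely source. Repeated injury turns stroma into fat cells that keep Tomato, and sorting loses most of those, so your qPCR cannot identify the stained cells.

Stain the spare sections for p16, perilipin and LepR, assigning nuclei in z-stacks. For each mouse, count total and p16-positive Tomato cells per marrow area, separately for adipocytes and perilipin-negative, LepR-positive stroma. Compare abundance and the positive fraction with shams. Your claim needs at least a higher fraction within stroma. Until then, report increased p16 in Lepr-lineage cells.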